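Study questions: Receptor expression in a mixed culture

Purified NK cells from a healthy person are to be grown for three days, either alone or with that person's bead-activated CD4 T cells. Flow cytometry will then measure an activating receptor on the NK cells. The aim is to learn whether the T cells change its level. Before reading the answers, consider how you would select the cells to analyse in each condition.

**1. Would a CD3−CD56+ gate give a fair comparison?**

No. It works for NK cells grown alone. During contact with activated CD4 T cells, however, a fraction of NK cells acquire CD3 from their partners, and many stain dimly for CD4. Excluding CD3 discards roughly 5–40% of the co-cultured NK cells, so the receptor would be measured on only part of that population.

**2. Could you simply accept every CD56-positive cell?**

No, because some T cells express CD56 too. For a culture that is already mixed and unlabelled, use several positive markers together, such as CD56, CD16, NKp46 and NKG2D.

**3. What should be done here, where the culture has not yet started?**

Label the NK cells first, using 5 µM CFSE for 10 minutes at room temperature. Wash them and divide them between the two conditions. At harvest, stain for the receptor, CD56, CD16 and CD3 for 30 minutes at 4 °C in the dark. Compare receptor levels on live, CFSE-positive singlets, allowing for dye dilution and excluding on neither CD3 nor CD4.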